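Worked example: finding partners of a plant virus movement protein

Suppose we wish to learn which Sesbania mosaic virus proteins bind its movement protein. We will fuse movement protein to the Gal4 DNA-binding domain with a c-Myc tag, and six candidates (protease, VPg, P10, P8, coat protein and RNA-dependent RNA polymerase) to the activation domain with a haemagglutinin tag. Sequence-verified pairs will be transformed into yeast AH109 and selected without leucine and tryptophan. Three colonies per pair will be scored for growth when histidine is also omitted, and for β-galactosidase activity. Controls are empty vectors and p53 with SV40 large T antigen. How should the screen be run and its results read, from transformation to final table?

I first want to know what a blank plate would mean. Growth without leucine and tryptophan shows that both plasmids are present, but a viral fusion could still be poorly expressed. These reporters respond to small amounts of protein, so expression would have to be very low to erase a good interaction. That could affect an individual candidate, such as the large polymerase, but it is unlikely to defeat the screen and would not undermine positives. The Myc and haemagglutinin tags let me check by immunoblot.

I also wonder whether movement protein activates the reporters alone, or whether leaky HIS3 expression allows growth. To mislead me, that background would have to rival the test signal, and the empty-vector controls would show it. Leakiness is usually slight in AH109, can be suppressed with a little 3-aminotriazole, and would not produce β-galactosidase activity.

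I'd therefore run the screen as planned. I'd co-transform the bait with each of the six preys, alongside bait with empty prey vector, each prey with empty bait vector, both empty vectors, and p53 with T antigen. After roughly three to five days at 30°C without leucine and tryptophan, I'd spot three colonies per pair at equal density onto that medium and onto medium also lacking histidine, score growth over three to seven days, and assay β-galactosidase in cells from the histidine-containing plates. All pairs should grow with histidine, p53 with T antigen should activate both reporters, and the empty-vector pairs should activate neither.

My final table would list each pair and control, with growth on both media and β-galactosidase results out of three colonies, fusion detection, and a conclusion. Both reporters consistently above the matching controls means an interaction in yeast, one alone means equivocal, and neither means no interaction detected. I'd mark a negative as uninformative if either fusion was undetectable.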